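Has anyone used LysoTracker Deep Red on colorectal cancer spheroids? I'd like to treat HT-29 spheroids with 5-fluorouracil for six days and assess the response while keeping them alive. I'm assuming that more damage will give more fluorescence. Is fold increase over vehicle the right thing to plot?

Don't assume an increase. In LNCaP and VCaP prostate spheroids treated for 2 and 4 days respectively, total Deep Red falls with dose and usually mirrors ATP. Whether that carries over to colorectal cells or six days is uncertain.

Run one six-day dose-response plate, then stain with 20 nM dye for about 8 hours. Record total intensity, mean intensity and area, and measure ATP in those wells. If signal per unit ATP changes with dose, use another assay and check for senescence or lysosomal effects. If total signal tracks ATP, plot it as your live viability proxy.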